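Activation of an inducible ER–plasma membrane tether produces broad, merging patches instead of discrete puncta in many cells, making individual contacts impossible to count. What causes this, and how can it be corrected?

The usual cause is overexpression: abundant tether zips ER along the plasma membrane until neighboring contacts fuse. Long rigid spacers also favor large patches, while excessive activation mainly adds contacts, crowding them together.

Transfect three to ten times less tether DNA, topping up with empty vector, or use a weaker or inducible promoter. Then titrate down the light or dimerizer and image earlier. A short time course helps separate the causes. Patches confined to bright cells implicate expression. If even dim, gently activated cells form patches, try shortening any rigid spacer, checking that proteins of interest still fit the narrower gap. Patches present beforehand call for lower expression or a weaker binding pair, with strictly monomeric fluorescent tags.

Analyze cells within a fixed brightness range, chosen before activation. If merging persists, report the fraction of the TIRF footprint covered by contacts, since counts can fall even as contact area grows.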